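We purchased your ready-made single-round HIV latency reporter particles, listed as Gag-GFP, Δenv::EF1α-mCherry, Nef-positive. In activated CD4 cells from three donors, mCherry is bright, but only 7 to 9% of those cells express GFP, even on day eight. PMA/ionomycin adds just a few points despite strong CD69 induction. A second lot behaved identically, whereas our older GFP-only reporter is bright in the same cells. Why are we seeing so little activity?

The likeliest explanation is our reporter's design, so please don't score all the mCherry-only cells as latent. The cassette in env lies between the tat/rev coding exons, where it can deplete both proteins. Gag-GFP needs Tat-driven transcription plus Rev-dependent export of unspliced RNA, whereas EF1α drives mCherry independently. Two matching lots and strong CD69 induction argue against a bad batch or failed stimulation.

Alternatively, Gag-GFP may simply be dim, partly because it buds from cells. Your older reporter may express free GFP from an early, Rev-independent transcript.

Not every env cassette causes trouble, so check by supplying Tat and Rev separately. Tat should raise the GFP-positive fraction, while Rev should mainly help after stimulation. Also stain for intracellular p24 and surface CD4 in mCherry-positive cells, omitting PMA because it lowers CD4 itself. CD4 loss without p24 suggests that Nef is expressed but late expression is blocked. Clear p24 without GFP points to the fusion or its detection. If you see neither, suspect weak Tat or LTR activity.

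Please send us your plots and lot numbers so we can check the construct sequence and QC data. We should also compare reporter and parent plasmids in 293T cells, where poor GFP and low spliced tat/rev relative to gag by RT-qPCR would further implicate the construct.

More vector or a stronger drug cocktail may raise GFP but would only mask a defect. For your next experiment, I'd use a dual reporter with its constitutive cassette downstream of the second tat/rev exons, such as HIV-GKO, accepting the loss of Nef, or your older reporter if you only need to measure active infection.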